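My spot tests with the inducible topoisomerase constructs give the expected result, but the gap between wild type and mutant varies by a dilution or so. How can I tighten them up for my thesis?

A dilution's worth of wobble is normal for spot tests, so your result is sound. Matching the cultures usually helps most.

- Grow fresh transformants to mid-log phase and adjust all to the same OD600, around 0.5. For GAL induction, pregrow in raffinose so repression doesn't delay expression.
- Use fivefold or threefold steps for finer resolution, mixing well and changing tips each time.
- Spot 3 to 5 µL with a multichannel onto evenly dried plates from one batch, with all strains on the same plate.
- Keep the temperature and imaging time fixed.

For the thesis, show one representative of three independent experiments beside its uninduced control. If you want a number, count colonies on inducing and noninducing plates and report the ratio with its standard deviation.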